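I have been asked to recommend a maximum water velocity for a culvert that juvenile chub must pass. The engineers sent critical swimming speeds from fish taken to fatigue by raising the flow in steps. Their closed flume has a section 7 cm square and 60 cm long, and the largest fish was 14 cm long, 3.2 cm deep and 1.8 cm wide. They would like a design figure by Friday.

These speeds come from fish swimming with water squeezing past them and walls probably restraining their stroke. Body cross-section is π × 3.2 × 1.8/4 = 4.5 cm², blocking 9% of the section. That meets the conventional 10% limit, yet speeds could be a fifth or more low, even with tail clearance. The standard blocking correction recovers little of that.

Before recommending a velocity, I need retests near 2% blockage: side = √(4.52/0.02), rounded up to 16 cm. Under 5% is only a precautionary fallback. Evidence comes from one species, so I'll compare size-matched chub in both sections.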